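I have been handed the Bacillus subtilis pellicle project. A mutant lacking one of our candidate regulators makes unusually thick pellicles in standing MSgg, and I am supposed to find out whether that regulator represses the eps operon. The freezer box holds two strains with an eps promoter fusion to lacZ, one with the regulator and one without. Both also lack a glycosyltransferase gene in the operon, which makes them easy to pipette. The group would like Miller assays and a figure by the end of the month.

My first thought is to assay these two, since they differ at only one gene. But that would tell me what the regulator does when polysaccharide synthesis is blocked. A shared deletion cancels only if it doesn't interact with the regulator mutation. Even with every other known regulator in place, I could see convincing repression that almost disappears in cells making matrix.

So I need the same fusion in four strains: wild type, regulator mutant, glycosyltransferase mutant and double mutant. The first two will decide what I say about pellicles.

I'll grow all four together in standing MSgg, with independent replicates, because shaking could change the answer. The intact strains will be awkward to sample, so I'll collect each whole culture, homogenize it and check that replicate aliquots agree. Then I'll calculate:

Miller units = 1000 × (A420 − 1.75 × A550) / (minutes × mL assayed × OD600).

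If lumps survive, I'll lyse thoroughly and normalize all four strains to total protein in the assayed lysate.

For each background I want both the fold change and the absolute difference, since a ratio can flatter a tiny signal. The regulator-by-background interaction in a two-way ANOVA on log activity will test whether the fold changes differ.

If the backgrounds agree, I can use the convenient pair under these conditions. If only that pair responds, I'll rebuild the strains to exclude secondary mutations. An effect that survives rebuilding gets reported as background dependent, with no claim about normal pellicles. If the intact pair barely responds, I'll examine other components, starting with TasA, using deletions and reporters. The pellicle could need the polysaccharide even if this regulator hardly touches its transcription.

The evidence for such interactions is narrow and the cause is unproven, so I can't predict one in Bacillus. Two extra strains will let me check.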